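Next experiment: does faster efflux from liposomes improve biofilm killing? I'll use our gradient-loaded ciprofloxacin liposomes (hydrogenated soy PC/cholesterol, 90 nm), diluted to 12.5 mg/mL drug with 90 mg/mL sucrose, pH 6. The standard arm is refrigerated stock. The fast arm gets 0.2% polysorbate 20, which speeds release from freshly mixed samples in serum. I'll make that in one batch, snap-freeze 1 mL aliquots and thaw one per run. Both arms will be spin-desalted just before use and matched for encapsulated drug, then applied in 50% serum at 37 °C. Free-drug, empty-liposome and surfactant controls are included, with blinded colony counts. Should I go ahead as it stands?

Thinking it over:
My evidence for faster release comes from freshly mixed samples, yet every fast-arm dose would have been frozen, so I need to think about what is actually in those vesicles. If they enclose roughly 5 to 10% of the suspension volume, 12.5 mg/mL overall means about 125 to 250 mg/mL inside. Ciprofloxacin dissolves to only tens of milligrams per millilitre in acid, and far less near neutrality. The cargo is probably supersaturated already.

Would freezing simply burst them? Sucrose at 90 mg/mL should protect the bilayers reasonably well, and desalting followed by matching encapsulated drug deals with moderate leakage. Could polysorbate dissolve them, or kill bacteria itself? At 0.2% it is about 1.6 mM against what should be tens of millimolar rigid, cholesterol-rich lipid, too little for wholesale solubilisation. The surfactant control covers its direct effect on the biofilm.

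The physical state of the drug is harder to dismiss. Ice formation draws water out of the vesicles, concentrating the contents further and giving them a good chance to nucleate. With so much drug above its solubility, crystals could survive thawing and hold most of the payload inside intact liposomes. Release would then require dissolution before membrane crossing, which could cancel the surfactant's effect or make my fast arm the slower one. Sucrose outside would not prevent that. Crystalline drug would also pass through the spin column with the vesicles and assay as encapsulated, so my matching would look perfect. None of my controls would reveal it, and I could draw the wrong conclusion from beautifully blinded counts.

I think that risk is substantial, though I can't say for certain that the order would reverse. I won't freeze the aliquots. I'll add polysorbate to the same refrigerated stock on each run day, with a fixed mixing time, and before the first biofilm run I'll confirm that the two desalted preparations really differ in release in 50% serum at 37 °C. Then I'll go ahead.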